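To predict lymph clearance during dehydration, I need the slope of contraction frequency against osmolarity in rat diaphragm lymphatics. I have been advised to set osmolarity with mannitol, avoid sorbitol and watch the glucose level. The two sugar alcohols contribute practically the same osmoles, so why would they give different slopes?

Adding solute raises both osmolarity and dose, so, approximately:

measured slope = osmotic slope + solute's own effect per added mOsm.

Sorbitol slows these vessels dose-dependently at constant osmolarity, making the last term negative. Its role in the polyol pathway is a possible, untested explanation. Partly replacing glucose with mannitol largely preserves frequency, keeping that term small whatever the mechanism.

Glucose matters too: 23 mM slows mouse popliteal lymphatics. Fix it at a level that does not suppress frequency relative to 5 mM, vary only mannitol, and fit your slope within 20 minutes of first exposure.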